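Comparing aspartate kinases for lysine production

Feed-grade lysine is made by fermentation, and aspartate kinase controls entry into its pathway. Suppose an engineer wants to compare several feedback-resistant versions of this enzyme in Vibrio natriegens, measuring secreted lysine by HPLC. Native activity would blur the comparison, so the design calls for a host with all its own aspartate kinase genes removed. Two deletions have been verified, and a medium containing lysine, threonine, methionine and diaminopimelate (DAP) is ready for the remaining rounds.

The order of construction matters most: a working kinase must be supplied before the last native one is removed. Aspartate kinase is needed to make DAP for the cell wall, and V. natriegens does not appear to be rescued by external DAP, perhaps because it imports too little. The final deletion is therefore likely to fail on the prepared medium. Further supplements or another editing method are unlikely to help.

1. List all the isozymes. There are at least four, counting the bifunctional ThrA and MetL. Decide which deletion will remove the last activity, remembering that earlier ones succeed because other kinases remain.
2. Before that round, introduce a constitutively expressed kinase on a curable helper plasmid. Its origin and marker must be compatible with the editing plasmid.
3. Check that the helper contains neither the guide target nor the homology arms used for the deletion.
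4. Make the deletion on ordinary salt-supplemented medium with selection for both plasmids. In parallel, edit an empty-vector strain on the supplemented DAP medium. Obtaining mutants only with the helper indicates that editing works and chemical rescue does not.
5. Genotype with primers outside the arms, sequence the products and confirm that every native copy is gone. A screen for DAP dependence would miss the complemented mutants.
6. Cure the editing plasmid. Introduce each variant on a compatible plasmid, and only then cure the helper. Confirm helper loss, withdraw antibiotics and check variant plasmid retention over the length of a production culture before comparing lysine titres.

This advice applies standard practice for essential genes to thin evidence from one strain background, and DAP uptake itself has not been measured. Anyone who needs a plasmid-free host should first test rescue directly. Place the mutant's only kinase under tight regulation, switch it off, and compare growth across DAP concentrations with lysine, threonine and methionine present.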